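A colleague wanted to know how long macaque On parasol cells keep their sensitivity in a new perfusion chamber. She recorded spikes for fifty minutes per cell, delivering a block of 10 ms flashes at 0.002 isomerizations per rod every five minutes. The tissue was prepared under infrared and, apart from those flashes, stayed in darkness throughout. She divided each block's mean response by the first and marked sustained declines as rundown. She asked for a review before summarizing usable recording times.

Keep the analysis, and use the repeated dark responses to measure stability. They were collected with the same stimulus in the same state of adaptation, so they are directly comparable.

Such comparisons become unreliable when backgrounds are presented between blocks. A circuit nonlinearity holds down weak responses in darkness, and exposure appears to loosen it, so later responses can be enlarged enough to hide a decline. Those experiments need a repeated dim background as their standard. Here the tissue never saw a background, even during an earlier cell's recording. Adding one would introduce the very light history that this design avoids. The nonlinearity does make dark gain vary with flash strength, but she used a single strength.

To finish, subtract each trial's preflash firing, average within blocks and plot the ratios with their uncertainty, including that of the first block. Take the usable time as the period before a lasting departure larger than that uncertainty. State the flash strength, and report cells that never declined as stable for at least fifty minutes.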